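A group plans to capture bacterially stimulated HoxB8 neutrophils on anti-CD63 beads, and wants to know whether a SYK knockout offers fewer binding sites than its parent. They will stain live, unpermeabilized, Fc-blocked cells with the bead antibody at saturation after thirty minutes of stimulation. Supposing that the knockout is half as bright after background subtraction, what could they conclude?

Antibody sticking to Fc receptors is the familiar concern, but those are blocked.

The design resembles a riskier one, in which a marker is taken to identify one population and silently includes others. CD63 is often used that way for primary granules, although other vesicles carry it. Probably for that reason, certain signaling defects leave half the staining while eliminating myeloperoxidase release. SYK loss also lowers resting CD63. Ranking release therefore takes a cargo assay and separate baselines.

Those errors require CD63 to be standing in for something else. Here it is itself the quantity wanted, and a bead can bind it whichever vesicle delivered it, before or after stimulation. The group should compare the stained cells directly, and could conclude that stimulated knockouts offer about half as many sites.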